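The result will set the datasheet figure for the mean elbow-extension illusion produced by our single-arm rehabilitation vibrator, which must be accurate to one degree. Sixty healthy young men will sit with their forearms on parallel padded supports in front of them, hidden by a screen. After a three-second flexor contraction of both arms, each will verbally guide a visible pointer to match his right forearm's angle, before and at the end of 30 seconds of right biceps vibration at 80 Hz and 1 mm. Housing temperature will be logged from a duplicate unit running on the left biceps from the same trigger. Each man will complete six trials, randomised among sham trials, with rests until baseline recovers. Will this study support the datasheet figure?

Vibration at 80 Hz drives biceps spindles, signalling a longer muscle and hence a more extended elbow. Spindle sensitivity depends on recent contraction, and perceived position drifts in a resting arm, so either could shift the pointer. However, the flexor contraction standardises muscle history, the shams measure drift, and the rests limit carryover. Guiding the pointer verbally also avoids any movement of the other arm.

Precision looks adequate. If individual mean illusions had a standard deviation of three degrees, sixty men would give a standard error of about 0.4 degrees and a 95 percent interval of roughly 0.8 degrees either way. That meets the target, though it leaves little room for systematic error.

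The temperature logging could introduce just such an error. The duplicate unit sits on the left biceps and shares the trigger, so it stimulates the left arm's spindles whenever the right arm is tested. We would therefore be measuring vibration of both arms for a product used on one. The brain draws on signals from both arms when judging forearm position, particularly when they are hidden and side by side. To the extent that it uses the difference between them, matching signals could shrink the illusion, while combining them could enlarge it. Using a pointer removes the left arm as an explicit reference, but its sensory input still arrives. With an illusion of, say, six degrees, a change of one fifth would exceed our entire allowance. Sham subtraction cannot remove this, because the left unit switches on and off with the right, and more participants would only tighten the interval around the wrong quantity.

As designed, the study will not support the single-arm figure. The size and direction of the bias are uncertain, but the risk of exceeding one degree is substantial. We should move the duplicate onto a tissue-like bench load, mechanically isolated from the participant, and run the otherwise unchanged protocol with the left arm resting unvibrated.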